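A Rhodococcus that pours out iron-binding siderophores on glucose may make almost none on succinate. Other soil bacteria do well on succinate, so a screen using only that medium puts them ahead. The order reflects each strain's diet as well as its capacity.

Seed treatments can change places too. For the shrub Cordia boissieri, gibberellin alone beats a combination of acid, gibberellin and rooting hormone in closed dishes, but loses in irrigated soil. The explanation is untested, though the rooting powder may encourage mould in constantly wet dishes.

What these share is a pattern: holding a condition constant does not make it equally suitable for all entrants. Consider a computational case.

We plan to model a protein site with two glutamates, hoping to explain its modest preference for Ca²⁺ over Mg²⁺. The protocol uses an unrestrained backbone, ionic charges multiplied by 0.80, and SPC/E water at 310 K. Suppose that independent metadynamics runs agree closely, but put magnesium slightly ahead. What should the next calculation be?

The ions are the entrants, and the multiplier stands where the medium or dish stood. It is known to suit them unequally. At a single carboxylate, 0.80 gives acceptable magnesium binding but leaves calcium too weak, producing a false gap of about 3 kJ/mol. Calcium probably retains more charge than this factor allows. The error cannot simply be doubled for two glutamates, but it could reverse a modest preference and lead us to abandon a sound structure.

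The next calculation should therefore be each ion with acetate. Whereas a culture medium is tuned for output, each factor must be tuned to reproduce experiment. Try 0.85 for the calcium system and 0.80 for the magnesium system, including the acetate charges and keeping both neutral. Adjust until the standard binding free energies lie in the measured ranges, and confirm ion–oxygen distances near 0.23 and 0.21 nm, respectively. Return to the protein with these parameters, and attribute a preference to the site only if it is clearly larger than acetate's.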